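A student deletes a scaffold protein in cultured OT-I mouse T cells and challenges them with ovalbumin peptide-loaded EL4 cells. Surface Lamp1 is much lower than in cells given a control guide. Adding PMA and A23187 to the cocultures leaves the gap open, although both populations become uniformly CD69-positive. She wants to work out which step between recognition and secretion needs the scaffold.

The drug-treated wells also contained EL4 cells, so their signal has two sources. Let B be background, D the secretion caused by drugs alone, and T the addition from targets:

Lamp1(drugs) = B + D

Lamp1(drugs + targets) = B + D + T

D is often modest. T requires integrin-mediated contact, even with proximal TCR signalling bypassed. CD69 induction by the drugs needs no such contact, and centrosomes can polarise despite defective integrins. Thus poor adhesion and poor fusion can yield the same low sum.

Separating the terms requires unstimulated and drugs-only wells for each genotype, all read at 90 minutes:

D = Lamp1(drugs) − Lamp1(unstimulated)

T = Lamp1(drugs + targets) − Lamp1(drugs)

Reduced D suggests faulty secretion, provided control D clearly exceeds zero. Preserved D with reduced T suggests faulty contact. In that case, she should measure the fraction of T cells forming conjugates, adhesion to ICAM-1, and pulling on DNA tension probes before studying granules.

The derivation assumes that T needs integrins, and findings differ among laboratories. Test that assumption in control cells using 10 µg/mL LFA-1-blocking antibody against an isotype control.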